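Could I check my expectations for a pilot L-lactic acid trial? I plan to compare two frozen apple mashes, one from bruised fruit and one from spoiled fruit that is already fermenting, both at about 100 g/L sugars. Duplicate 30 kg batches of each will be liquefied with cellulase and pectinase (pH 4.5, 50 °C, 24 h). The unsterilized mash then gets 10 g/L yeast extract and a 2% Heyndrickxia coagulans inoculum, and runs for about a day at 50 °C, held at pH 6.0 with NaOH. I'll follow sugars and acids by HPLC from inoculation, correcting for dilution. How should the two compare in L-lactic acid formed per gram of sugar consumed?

Let's follow the mash through each step and see what could separate the two. The obvious worry is that the spoiled fruit brings yeasts and bacteria that take sugar and make their own D- and L-lactic acid. Freezing won't remove them, and yeast extract at pH 6 would feed them. But first they spend 24 hours at 50 °C and pH 4.5, which is very hard on fruit yeasts, acetic acid bacteria and most fruit lactic acid bacteria. Survivors then stay at 50 °C and face an inoculum that thrives there. To shift the yield by a tenth, they would need to divert roughly 10 g/L of sugar, which is unlikely. Surviving spores could include wild H. coagulans, but that makes L-lactate too.

Next, we ask what else could distort the accounting. The spoiled mash probably already contains ethanol, acetate and lactate of both forms. These could lengthen the lag, but at pH 6 the acids are mostly dissociated, and measuring from inoculation lets us subtract what was there. The enzymes may keep releasing a little sugar, and any conversion of apple malate could add a few g/L of lactate. Both would nudge the apparent yield up, with the difference between mashes probably small against 100 g/L of sugar. The NaOH dilutes the broth, which we already correct for, and the yeast extract adds the same material to both.

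So we should expect about the same yield from both mashes, roughly 0.85 to 0.95 g of L-lactic acid per gram of sugar consumed, against a homolactic ceiling of about 1. The spoiled mash may start more slowly or finish with lower optical purity because of inherited D-lactate. Ordinary HPLC reports both isomers together, so a chiral or enzymatic measurement on the starting and final samples will let us report the increase specifically as L-lactic acid.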